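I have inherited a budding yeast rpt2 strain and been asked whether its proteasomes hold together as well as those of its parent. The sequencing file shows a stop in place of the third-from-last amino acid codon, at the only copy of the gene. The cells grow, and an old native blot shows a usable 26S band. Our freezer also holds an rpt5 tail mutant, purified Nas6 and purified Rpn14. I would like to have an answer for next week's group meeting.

My first question is whether this allele can give a meaningful answer. Rpt2 truncations are troublesome when they remove just the final residue, because those proteasomes resist Nas6 even though the tail contributes to stability. Here the stop replaces the third codon from the end, so all three residues of the HbYX motif are absent. There is nothing to rebuild, and I can run the ordinary assay on the strain I was given.

1. I will grow the parent, the rpt2 strain and the rpt5 strain together and prepare extracts with 1 mM ATP and 5 mM magnesium chloride. ATPγS stays out of the lysis buffer because it would conceal nearly all of the response.
2. I will divide each extract among tubes with 0, 0.1 and 1 µM Nas6. The band on the old blot tells me that I have material, but a weakened particle can look intact until it is challenged.
3. I will set up one extra tube with Rpn14 in place of Nas6, and another preincubated with ATPγS before Nas6 goes in. Neither should show dissociation. The rpt5 extract is my positive control.
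4. I will separate the samples on native gels and immunoblot for regulatory and core particles. An activity overlay alone could confuse poor gate opening with particle loss.
5. I will compare every lane with its own strain's untreated sample, looking for doubly capped proteasomes to decline as free regulatory particle accumulates.
6. If the change is faint, I will repeat with Nas6 up to 10 µM, which the parent should tolerate.

I expect a smaller response from rpt2 than from rpt5. If it appears and the controls behave, I will report a weakened interface. I will not attach an affinity to it or claim that Nas6 actively pulls the particles apart, since these blots establish neither. The cultures can go in tonight.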